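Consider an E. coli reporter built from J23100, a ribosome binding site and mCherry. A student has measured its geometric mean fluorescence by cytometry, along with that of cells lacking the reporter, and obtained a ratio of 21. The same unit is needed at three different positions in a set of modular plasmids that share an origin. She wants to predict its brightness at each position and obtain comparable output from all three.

The usual approach assigns the promoter one strength everywhere, which wrongly assumes that polymerase touches only the annotated part. It also binds upstream of the -35 box, where a minimal promoter leaves the assembly scar. Strength therefore belongs to the promoter and junction together.

Let autofluorescence be a and reporter signal be S. Measured brightness is B = (a + S)/a, so S = (B - 1)a. A junction that reduces transcription f-fold divides only S, giving a new brightness of 1 + (B - 1)/f. Four changed bases can make f ten or more, taking 21 to about 3.

Holding output steady therefore means holding the contacted DNA steady, either by keeping the junction or by adding a spacer. But a spacer is itself contacted, so even a neutral-looking design needs measuring.

It follows that she should measure all three junctions, insert 36 random bases between scar and promoter at the worst, and screen about two plates for the original brightness. After retesting and sequencing, she should verify every final construct, since contacts can extend beyond the spacer.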